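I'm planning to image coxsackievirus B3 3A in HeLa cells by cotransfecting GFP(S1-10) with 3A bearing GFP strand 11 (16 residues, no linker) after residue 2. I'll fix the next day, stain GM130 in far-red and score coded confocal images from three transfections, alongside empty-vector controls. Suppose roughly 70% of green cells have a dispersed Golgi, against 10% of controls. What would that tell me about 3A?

It would tell you that 3A can disperse the Golgi without infection or any other viral protein, and that it keeps this activity when tagged. A difference of 70% against 10%, if consistent across three coded experiments, is well beyond the background from transfection or cell division. It also fits the known ability of 3A to bind GBF1 and interfere with Arf1-dependent COPI recruitment, although GM130 staining alone would not establish that mechanism. The insertion lies near the GBF1-binding region, but damage there would be expected to weaken dispersal, so it would not explain a positive result. The green cells with intact Golgi may simply contain less 3A.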